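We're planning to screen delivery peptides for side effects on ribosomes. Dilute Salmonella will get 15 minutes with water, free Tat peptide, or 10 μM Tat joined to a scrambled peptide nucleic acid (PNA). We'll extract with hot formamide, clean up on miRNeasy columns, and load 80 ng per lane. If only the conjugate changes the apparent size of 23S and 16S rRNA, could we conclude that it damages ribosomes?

Uneven loading is the usual objection, but your fixed 80 ng answers it. What concerns me is that every observation passes through one preparation. If a treatment and a preparation produce an artifact only in combination, all controls lacking that treatment look clean, making the artifact more persuasive.

Your water and free Tat lanes are such controls, and they could lead you to reject a usable carrier. Under your conditions, Tat-PNA followed by hot formamide gives a pronounced shift of both rRNAs that survives the column. Lysozyme lysis with the same columns doesn't. Nobody knows why, and free Tat and the other tested carriers' conjugates don't show it. So that result wouldn't establish damage.

For each intact conjugate in your screen, divide a treated culture between the two lysis methods. Give the enzyme half RNAprotect, pellet it, and use 0.5 mg/mL lysozyme in TE for 5 minutes at room temperature, followed by 3.5 volumes of RLT and ethanol to 60%. Keep the columns identical, and attribute any shift that vanishes with lysozyme to the extraction.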